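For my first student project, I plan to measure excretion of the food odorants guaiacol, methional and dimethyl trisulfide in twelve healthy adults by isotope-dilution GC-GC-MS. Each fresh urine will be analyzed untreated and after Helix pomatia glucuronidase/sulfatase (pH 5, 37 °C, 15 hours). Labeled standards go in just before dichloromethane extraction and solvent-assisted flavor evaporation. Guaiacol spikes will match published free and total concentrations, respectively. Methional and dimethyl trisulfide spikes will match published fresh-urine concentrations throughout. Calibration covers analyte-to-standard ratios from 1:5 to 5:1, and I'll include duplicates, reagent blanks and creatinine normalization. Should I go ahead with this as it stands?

Isotope dilution works here provided that each standard shares its analyte's losses and their ratio stays between 1:5 and 5:1. Losses during extraction and evaporation are covered because the standards are already present. Guaiacol rises when its conjugates are cleaved, but its larger spike allows for that. The untreated samples are also reasonably matched to published fresh-urine levels.

The remaining assumption is that methional and dimethyl trisulfide are unchanged by hydrolysis, since neither has an obvious site for glucuronidation or sulfation. However, the treatment also holds urine warm for 15 hours with a crude snail digestive preparation containing many other enzyme activities. Urine supplies methionine and other sulfur precursors. Methionine can degrade to methional, which can release methanethiol, and oxidation reactions of methanethiol can yield dimethyl trisulfide.

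Scale makes this important. Urinary methionine is on the order of milligrams per liter, whereas these odorants would be expected at roughly a microgram per liter or below. Converting just 0.1% would add around a microgram per liter, so a spike matched to fresh urine could readily be exceeded more than fivefold. The actual yield is unknown, and any losses during incubation would also go uncorrected because the standards arrive afterward.

The planned controls do not resolve this. Reagent blanks lack the urinary precursors, duplicates reproduce the same artifact, and creatinine corrects only for dilution.

The plan should therefore not proceed unchanged, as there is a substantial risk that the treated sulfur values would fall outside calibration and be mistaken for excreted conjugates. A pilot on two or three urines, comparing fresh, enzyme-treated and enzyme-free incubated aliquots, should first set separate spikes for the treated samples. Excretion of methional and dimethyl trisulfide should then be reported from untreated urine, with any increase described as formed or released during treatment.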